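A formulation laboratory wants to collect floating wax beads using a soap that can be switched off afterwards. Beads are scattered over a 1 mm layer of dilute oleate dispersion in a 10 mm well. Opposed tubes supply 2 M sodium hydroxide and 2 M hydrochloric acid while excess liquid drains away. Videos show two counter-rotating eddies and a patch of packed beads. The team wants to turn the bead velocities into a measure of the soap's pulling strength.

A bead rides on the sum of all surface flows. Take a layer of depth h, width L and viscosity μ, with a no-slip floor and almost no net flux.

A tension difference applies a stress Δγ/L. Balancing this against viscosity, with return flow below, gives a surface speed of Δγh/(4μL).

A density difference creates a horizontal pressure gradient of order Δρgh/L. The same balance gives Δρgh³/(48μL), or about 1 mm/s for these undiluted feeds, which differ by 50 kg/m³.

One measured speed cannot determine both terms. Converting it straight to Δγ could credit the soap with eddies that the feeds make themselves.

To separate them, remove the oleate while holding feeds and depth fixed. Compare two-minute average velocity maps, and score bead packing independently. Eddies that remain do not require soap, whereas packing that disappears does. Only a change in flow is evidence of a soap contribution to it.

Buoyancy is still a hypothesis, since heat and salt gradients also remain. Match feed and bath densities with an additive of little surface activity, and check whether the eddies weaken.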